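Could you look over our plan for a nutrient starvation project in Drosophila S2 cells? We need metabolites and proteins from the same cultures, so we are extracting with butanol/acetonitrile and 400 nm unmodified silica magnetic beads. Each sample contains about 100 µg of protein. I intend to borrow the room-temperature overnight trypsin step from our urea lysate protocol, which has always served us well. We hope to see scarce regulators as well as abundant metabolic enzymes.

Your peptides will come from protein that the solvent has clumped onto silica, whereas your urea samples begin with dissolved protein. Conditions that suit the latter can forfeit around a fifth of identifications on beads, so I would plan as follows.

First, obtain heat-stable rapid trypsin and its digestion buffer. Take up each bead pellet in 100 µL of that buffer, including 5 mM TCEP and 20 mM chloroacetamide.

Next, add 10 µg of the enzyme and mix for 40 minutes at 60 °C and 1,000 rpm. Draw off the liquid, acidify with 50 µL of 2.5% trifluoroacetic acid, and desalt.

Before committing the starved cultures, divide a pooled harvest into about four equal portions per protocol. The evidence behind this advice is slim, and the gain in fly cells needs checking. Keep whichever protocol delivers more proteins and peptides, fuller coverage and consistent quantities. Your old recipe may well win on missed cleavages, but that figure cannot register protein stranded on the beads and should not decide the matter.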